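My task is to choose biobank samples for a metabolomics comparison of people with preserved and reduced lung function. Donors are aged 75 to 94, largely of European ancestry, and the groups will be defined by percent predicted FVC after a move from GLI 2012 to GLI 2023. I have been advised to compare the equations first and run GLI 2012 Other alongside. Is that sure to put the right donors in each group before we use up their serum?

No. It will show me exactly whose assignment depends on the reference, but it cannot tell me which assignment is right. Other is not established as more accurate, and the effects of switching on patient classification are untested.

The shift in scores is definite, though. GLI 2023 predicts slower late-life FVC decline. At average height, it rises above every GLI 2012 group at around 78 in women and 91 in men, sooner for taller donors. Beyond there, even European donors lose percent predicted, so I cannot assume that my preserved group stays preserved. The cause is unsettled, but the comparison works regardless.

I will compute both predictions for each donor's age, sex and height, and compare volumes and annual percentage change. Then I will multiply each old score by old prediction / new prediction. I will also score everyone with Other, which averages the four groups and keeps their age trajectory.

Before anything is thawed, I will draw up the groups under GLI 2023 and under Other, request serum for everyone on either list, and report the metabolite comparison both ways.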